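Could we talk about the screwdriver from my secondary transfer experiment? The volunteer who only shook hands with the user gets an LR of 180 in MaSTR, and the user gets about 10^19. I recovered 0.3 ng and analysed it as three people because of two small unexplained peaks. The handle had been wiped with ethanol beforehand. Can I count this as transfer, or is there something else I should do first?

I'd record it as possible transfer for now. First check that 180 is MaSTR's Overall LR, the one to use here. The Simple ("sub-source") LR doesn't track contributor position across loci, so if your third contributor isn't real, it can put a non-contributor well above 1. If Overall is near or below 1, this run doesn't support transfer.

Even an Overall LR of 180 could reflect chance sharing with background DNA, which ethanol doesn't reliably remove.

Next, rerun conditioned on the user, with both two and three contributors, checking whether those small peaks could be stutter or drop-in. Report both Overall LRs. Then test at least 1,000 non-contributors under each model and reamplify any remaining extract. If the volunteer stands clear of nearly all of them, and alleles not shared with the user repeat, transfer is a reasonable interpretation. Compare the stray peaks with your own profile and the blanks too.

Without a swab of the cleaned handle, background remains a limitation. Next time, clean with fresh 10% bleach, rinse with DNA-free water, dry and take that control before handling.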